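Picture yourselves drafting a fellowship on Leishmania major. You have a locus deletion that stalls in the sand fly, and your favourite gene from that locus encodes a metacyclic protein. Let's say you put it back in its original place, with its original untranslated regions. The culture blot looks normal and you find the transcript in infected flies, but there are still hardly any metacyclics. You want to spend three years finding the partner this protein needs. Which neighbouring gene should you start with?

Before you pick one, ask what told you there was a partner. You are assuming that the protein was in those flies and couldn't do the job alone. But you saw protein in a flask and RNA in a fly. A Leishmania add-back can give you both and still show no protein in the gut.

So make day 12 midgut smears, and stain four lines in one session: yours, wild type, the deletion, and the deletion with the intact locus returned. Note the stage of every cell you score, and get those controls working before you interpret anything.

Is your protein normal, with only the intact locus rescuing? Then the gene really is insufficient, and it makes sense to ask what else the locus supplies.

Is it undetectable? With so few metacyclics, the story could run in either direction. Perhaps lack of protein stalled the cells, or perhaps they stalled before they were due to make it. In that case, write that sufficiency is unresolved, and make settling it your first aim, ahead of any partner search.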